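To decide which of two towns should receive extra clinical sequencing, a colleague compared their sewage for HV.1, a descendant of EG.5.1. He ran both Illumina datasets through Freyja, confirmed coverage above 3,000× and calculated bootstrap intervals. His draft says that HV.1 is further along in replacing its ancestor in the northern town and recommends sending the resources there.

The recommendation is premature. Each town's genomes may depart from the lineage barcodes differently, sometimes sharing a neighbor's mutations, so misallocation alone could create the contrast. His checks address sampling noise and leave this mismatch untested.

He should rerun both read sets through WEPP with primers, the reference and one complete mutation-annotated tree covering those dates. It selects individual haplotypes and fits their proportions, which he should then total as HV.1 or other EG.5.1. He can rank the towns if the contrast persists and no indistinguishable haplotypes bridge those groups.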